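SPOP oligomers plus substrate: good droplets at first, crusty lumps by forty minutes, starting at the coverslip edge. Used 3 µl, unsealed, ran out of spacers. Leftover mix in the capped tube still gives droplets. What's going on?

Your sample is almost certainly drying out. An unsealed 3 µl evaporates from the edge, concentrating protein and salt into crusts, and the capped tube shows that the mix itself is fine.

Make a spacer from double-sided tape or Parafilm with a hole cut in it, fill it with 5 to 10 µl, and seal the coverslip with vacuum grease or VALAP. A ring of grease alone also works. Image near the centre, and keep waiting slides in a box with wet tissue. For today, you can simply take a fresh sample from the tube at each time point.

If lumps still appear in a sealed chamber while the tube stays fine, suspect the glass and passivate it with BSA or PEG-silane.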